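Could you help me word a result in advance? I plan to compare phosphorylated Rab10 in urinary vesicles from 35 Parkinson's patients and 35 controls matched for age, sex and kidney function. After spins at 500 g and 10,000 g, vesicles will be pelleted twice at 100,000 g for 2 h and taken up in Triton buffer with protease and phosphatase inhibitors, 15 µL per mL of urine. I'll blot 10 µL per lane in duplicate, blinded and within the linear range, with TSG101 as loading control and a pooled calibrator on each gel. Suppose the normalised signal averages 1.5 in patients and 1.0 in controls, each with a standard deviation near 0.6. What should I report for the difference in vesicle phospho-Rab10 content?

Consider what a phosphorylated Rab10 molecule goes through. It leaves its cell on the inner face of a vesicle membrane, sits in warm urine for perhaps hours, and then spends over four more hours being spun before it meets any inhibitor. Could it lose its phosphate on the way? The membrane shields it from urinary phosphatases and proteases, and any phosphatase packaged with it will work slowly during chilled spins, having already had its best opportunity in the bladder. When Triton opens the vesicle, the inhibitors arrive too. Some loss is possible, but equal proportional loss leaves the ratio intact. To create your result, controls would have to lose a third more of their signal relative to patients, which is unlikely with the same collection and handling.

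On the blot, that molecule is counted against TSG101, which has travelled in the same protected way. TSG101 per vesicle could vary between donors and so track vesicle amount imperfectly. However, person-to-person variation mainly adds scatter, which is already included in your standard deviation of 0.6. To explain the difference, patients would need systematically about a third less TSG101 per vesicle. Nothing here suggests that, and you have matched the most obvious influences, including kidney function.

You can therefore report the difference as measured. Its standard error is about 0.14, giving t of about 3.5 on 68 degrees of freedom. If the numbers come out as you suppose, I would write: "Phospho-Rab10 in urinary vesicles, normalised to TSG101, was about 50% higher in Parkinson's patients than in matched controls (1.5 ± 0.6 versus 1.0 ± 0.6, mean ± SD, n = 35 per group; difference 0.50, 95% CI 0.21 to 0.79; p ≈ 0.001)." This describes phospho-Rab10 content, as you intend, rather than the fraction of Rab10 that is phosphorylated.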